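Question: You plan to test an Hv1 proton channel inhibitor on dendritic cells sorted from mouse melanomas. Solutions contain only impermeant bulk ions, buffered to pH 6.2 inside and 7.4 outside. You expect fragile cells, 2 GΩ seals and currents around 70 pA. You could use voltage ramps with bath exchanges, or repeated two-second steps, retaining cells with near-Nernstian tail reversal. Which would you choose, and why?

Model answer: Contamination by potassium or chloride currents is the usual fear, but the impermeant ions largely remove it.

More important is that one option admits a sample only if it displays a signature established under easier conditions. Real examples that cannot display it are then systematically scored as negatives. Prion protein dried on steel illustrates this: it can remain infectious without showing the customary size shift after digestion, possibly because the surface protects it.

Here the signature is reversal near −70 mV. The seal alone passes about 35 pA at that voltage, enough to overwhelm small tails and displace reversal toward zero. I would expect to lose valid cells and test the drug on an unusually strong minority.

Monocytic suppressor cells from tumors have this problem and also appear to tolerate long steps badly, so I would choose ramps, checking in a pilot whether dendritic cells rejected by tails pass independent tests. I would sweep from −60 to +150 mV over two seconds, subtract each sweep's own leak line, fitted between −60 and −30 mV, and measure near +145 mV. Identity would rest on a reversible rise in threshold with bath acidification, together with inhibition by the reference blocker ClGBI at 200 µM, applied last.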